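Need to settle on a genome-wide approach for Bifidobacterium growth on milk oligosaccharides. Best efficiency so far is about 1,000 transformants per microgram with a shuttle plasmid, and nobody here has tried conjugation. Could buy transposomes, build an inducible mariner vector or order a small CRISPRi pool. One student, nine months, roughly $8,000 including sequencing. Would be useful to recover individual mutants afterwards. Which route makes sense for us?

I'd build the inducible mariner vector on your working shuttle backbone, ideally with temperature-sensitive replication for curing. It needs only a few transformants, whereas transposomes would yield very few mutants at your efficiency.

Try hyperactive Himar1 C9 first, expanding briefly beside an empty-vector control. If transformants fail or decline, suspect leaky transposition and try the milder E137K enzyme under combined promoter and riboswitch control.

Induce several independent cultures and map about 24 insertions before scaling to 20,000 or more. Screen in triplicate against lactose, and array about 2,000 colonies for recovery by pooled PCR. Allow roughly $1,500 for construction, $3,000 for sequencing and the rest for arraying and oligosaccharides, pricing those first. Remove your strain's restriction motifs from the construct where known.

If you lack diverse insertions by month three, switch to a few hundred CRISPRi guides against carbohydrate transporters, hydrolases and regulators. That sacrifices genome-wide coverage, but fits your efficiency, and individual knockdowns are easy to remake.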